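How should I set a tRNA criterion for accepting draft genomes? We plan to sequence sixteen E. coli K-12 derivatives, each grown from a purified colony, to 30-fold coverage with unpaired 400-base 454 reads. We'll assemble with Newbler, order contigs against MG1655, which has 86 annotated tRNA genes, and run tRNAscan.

Best answer: Contamination is the usual fear, but purified colonies make it unlikely. Notice instead that you're counting sequences after a step that has to reconstruct them. Such steps consistently favour some sequences, so plentiful ones can look scarce. In probe-based single-cell RNA assays, for instance, genes with fewer working probes read low, possibly because probes bind unequally.

Your selective step is assembly, which breaks at repeats longer than a read. Many tRNA genes lie there, so a target near 86 would reject sound drafts.

Expect about 46. Subtracting only duplicates still overshoots, because tandem arrays that break contigs tend to vanish whole, and most tRNAs in rRNA operons go too. Extra coverage won't restore them. Start with an unvalidated window of 39–53, then centre it on the median of several trusted drafts processed identically. Align outliers to MG1655 before resequencing, and investigate any isolated tRNAs missing from unique sequence.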